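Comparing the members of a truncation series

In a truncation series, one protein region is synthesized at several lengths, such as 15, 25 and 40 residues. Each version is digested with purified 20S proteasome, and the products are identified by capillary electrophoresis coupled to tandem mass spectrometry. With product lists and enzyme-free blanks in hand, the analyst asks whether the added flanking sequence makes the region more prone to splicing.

Most people first subtract the blanks and compare overall spliced shares. However, that share tends to fall with length even as possible pairings multiply, because end-containing products, about half spliced, become diluted by internal products, roughly 13% spliced. Instead, compare the two classes separately, counting a product as end-containing if any part includes the substrate's first or last residue. Blanks also miss false splices released from synthesis impurities during digestion. Search undigested material for faulty precursors, reject products sharing their junctions, and verify important products using an independent synthesis.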